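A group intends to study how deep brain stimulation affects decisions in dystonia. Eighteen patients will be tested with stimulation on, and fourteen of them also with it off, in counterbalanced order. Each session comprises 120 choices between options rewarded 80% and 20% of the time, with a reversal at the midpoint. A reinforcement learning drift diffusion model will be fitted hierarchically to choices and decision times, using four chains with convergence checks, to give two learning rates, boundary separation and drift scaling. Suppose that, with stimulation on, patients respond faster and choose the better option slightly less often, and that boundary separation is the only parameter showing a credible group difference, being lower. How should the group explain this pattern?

Let's imagine that we report a lower boundary, the chains have converged, and we turn out to be wrong. Where could that have happened? Convergence shows that the chains agree, but not that the model has assigned the effect to the right parameter.

One candidate is a trade-off during fitting. With 120 trials, the two learning rates and drift scaling can partly substitute for one another, because all affect the value signal driving a choice. The boundary is better constrained, since we have the distribution of decision times as well as accuracy. Weaker drift would give us more errors with slower responses, and stronger drift would give fewer errors with faster responses. A lower boundary gives faster responses with more errors, which is what we see. A trade-off would have to overturn that distinction consistently across patients, and with roughly 1,700 trials in even the smaller condition, that is unlikely. Simulating and refitting data would confirm recovery.

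The other candidate is movement. If stimulation speeds the button press and our model holds non-decision time constant, the boundary could absorb some of that gain. But faster movement mainly shifts the whole time distribution and would not itself reduce accuracy, whereas a lower boundary also compresses the slow tail. We can check this by letting non-decision time vary by condition and comparing predicted with observed distributions. Given the accompanying fall in accuracy, a purely motor account is the weaker one.

The group should therefore explain the pattern as a shift in the speed-accuracy trade-off: with stimulation on, patients commit to a choice on less accumulated evidence, so they answer sooner and pick the poorer option slightly more often. The fourteen paired patients should anchor that claim. There is no credible evidence of altered learning or value sensitivity, although modest changes in those less precisely estimated parameters remain possible.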